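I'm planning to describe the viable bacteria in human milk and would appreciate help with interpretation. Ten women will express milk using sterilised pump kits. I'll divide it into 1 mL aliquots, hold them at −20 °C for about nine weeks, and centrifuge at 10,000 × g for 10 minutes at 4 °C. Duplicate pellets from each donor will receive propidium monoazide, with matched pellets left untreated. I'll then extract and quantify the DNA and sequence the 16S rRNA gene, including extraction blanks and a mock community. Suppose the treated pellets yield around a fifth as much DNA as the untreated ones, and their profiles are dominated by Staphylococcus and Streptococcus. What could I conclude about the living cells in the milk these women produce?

Propidium monoazide enters cells with damaged membranes and, after light exposure, binds their DNA covalently, reducing its recovery and amplification. It therefore reports membrane integrity at the moment of treatment. Your cells will first have undergone freezing, nine weeks at −20 °C without added cryoprotectant, and thawing. Milk offers some protection, but substantial damage is still likely, and it is selective: Gram-positive cocci generally withstand freezing better than many Gram-negative bacteria.

Storage could thus both lower the treated yield and favour Staphylococcus and Streptococcus. The untreated pellets cannot correct for this, because they yield DNA whether cells died before collection or in the freezer.

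You could conclude that these genera were probably present as intact cells at collection and dominate the intact fraction after storage. You could not conclude that only a fifth of the bacteria in fresh milk are alive, especially as total DNA includes human DNA, or that these genera dominate its living community. Treat and photoactivate fresh samples before freezing the pellets, then compare bacterial amounts by 16S qPCR.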